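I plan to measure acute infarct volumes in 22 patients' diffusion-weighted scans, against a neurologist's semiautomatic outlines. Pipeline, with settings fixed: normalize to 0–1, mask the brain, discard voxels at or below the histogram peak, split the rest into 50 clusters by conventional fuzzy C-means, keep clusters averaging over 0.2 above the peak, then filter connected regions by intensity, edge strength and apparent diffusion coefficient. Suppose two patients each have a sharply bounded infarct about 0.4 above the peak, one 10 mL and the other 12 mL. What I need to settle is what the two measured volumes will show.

The obvious reading is that the pipeline will return about 10 mL and 12 mL. Both infarcts lie about 0.4 above the histogram peak, twice the selection threshold, so their clusters will be kept. Bright, sharply bounded regions with the low diffusion coefficient of acute infarction should also pass the later filters. The 0.2 cutoff falls about halfway between normal tissue and lesion, which is where a boundary should be drawn through partially filled voxels.

What could undo this is that conventional fuzzy C-means usually starts from a random initialization and can settle on different cluster centres in different runs. To blur a 2 mL difference, that variation would have to move a large block of voxels across the threshold, or make a region fail a filter.

With 50 clusters dividing an intensity range of less than 1, the centres are on average no more than about 0.02 apart, though somewhat wider where voxels are sparse. A different run may shift the effective cutoff by roughly a hundredth or two. Voxels near 0.4 may change cluster, but they will still belong to one that is retained, and normal tissue near the peak will still be rejected. Only voxels close to 0.2 can change status, and in a sharply bounded lesion these are a small part of the thin rim. As a rough estimate, that amounts to a few tenths of a millilitre, well short of the gap between the patients. A faint infarct sitting near the threshold would be more vulnerable, but neither of these is faint.

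The obvious reading holds. Both infarcts should be detected, measuring close to 10 mL and 12 mL, with small boundary differences from the neurologist's outlines. The second should come out about 2 mL, or 20%, larger, and rerunning the clustering should preserve that order.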